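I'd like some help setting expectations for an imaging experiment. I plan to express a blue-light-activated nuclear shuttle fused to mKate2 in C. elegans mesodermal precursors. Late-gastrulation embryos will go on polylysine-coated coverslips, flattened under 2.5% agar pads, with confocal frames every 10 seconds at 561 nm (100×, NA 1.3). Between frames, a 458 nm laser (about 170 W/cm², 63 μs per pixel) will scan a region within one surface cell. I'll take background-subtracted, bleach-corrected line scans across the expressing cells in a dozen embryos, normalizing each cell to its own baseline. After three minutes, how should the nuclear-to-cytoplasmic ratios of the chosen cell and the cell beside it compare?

Let's imagine that both nuclei brighten even though our background and bleaching corrections look fine. The step those corrections can't see is blue light reaching the neighbour, so we should estimate the dose.

Multiplying 170 W/cm² by 63 μs gives about 10 mJ/cm² per pixel dwell. For a typical LOV domain, that switches very roughly a third of the molecules, and overlapping pixels add more. Dark recovery takes tens of seconds, so repeating every ten seconds keeps the target substantially active. But we aren't exceeding saturation by orders of magnitude. A neighbour receiving around one percent of that dose would reach only a few percent activation, and it would need something like a tenth or more to respond convincingly. With a surface cell against the coverslip, lateral scatter should be small. The high-aperture cone does spread light below the focus, so cells underneath are more exposed than one alongside. The 561 nm imaging light doesn't excite the switch.

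We could also be fooled by movement or division, since nuclear envelope breakdown changes the ratio regardless of light. Over three minutes, drift should be modest and mitosis will be visible in the frames. We can keep the region clear of the cell boundary and exclude dividing cells.

So we should expect the chosen cell's nuclear-to-cytoplasmic ratio to rise clearly, perhaps 1.5-fold to threefold as a rough estimate, and to be approaching a plateau by three minutes. The cell beside it should stay close to its normalized baseline of one. Once we stop the blue light, the target should relax over a few minutes.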